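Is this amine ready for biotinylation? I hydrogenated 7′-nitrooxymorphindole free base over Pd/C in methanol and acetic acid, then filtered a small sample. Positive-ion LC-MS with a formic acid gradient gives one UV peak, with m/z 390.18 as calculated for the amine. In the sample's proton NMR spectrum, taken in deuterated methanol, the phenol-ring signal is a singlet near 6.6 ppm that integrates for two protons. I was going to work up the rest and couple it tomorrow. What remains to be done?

Confirm from your existing LC-MS file that reduction is complete, and then carry on as planned. Nothing you describe calls for a different route.

A phenol-ring singlet deserves a closer look when this kind of morphinan has been hydrogenated in HCl buffer. Those conditions can give a chlorinated amine 34 Da heavier, probably with only one proton left on that ring. You used the free base with methanol and acetic acid, so there was no chlorine to incorporate. Your two-proton integral has the ordinary explanation that both ring protons have nearly the same chemical shift.

1. Extract the ions at 420.16 for the nitro precursor and 406.18 for the hydroxylamine. A single UV peak can hide a coeluting compound. If either is present in a meaningful amount, resume hydrogenation briefly and sample again.

2. Check 392.20 for over-reduced material. A weak signal near that mass that exactly tracks the product is expected from natural isotopes, whereas a peak with its own retention time suggests an impurity.

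3. Purge the vessel with nitrogen, filter through Celite and wash with methanol. Keep the spent catalyst wet, since it can ignite as it dries.

4. Concentrate the filtrate and remove the acetic acid, for example by partitioning between ethyl acetate and aqueous sodium bicarbonate. Check the aqueous layer for product before discarding it. Leftover acetic acid can be activated by a coupling reagent and acetylate your amine.

5. Dry the product, record its weight and take an NMR spectrum of the bulk material to confirm that it matches the sample. Store it cold, dark and under nitrogen overnight, because aromatic amines can oxidize in air.

6. Run your usual biotin coupling and follow the loss of 390.18 by LC-MS.

If those routine checks are clean, you need no additional purification or impurity hunt before tomorrow.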